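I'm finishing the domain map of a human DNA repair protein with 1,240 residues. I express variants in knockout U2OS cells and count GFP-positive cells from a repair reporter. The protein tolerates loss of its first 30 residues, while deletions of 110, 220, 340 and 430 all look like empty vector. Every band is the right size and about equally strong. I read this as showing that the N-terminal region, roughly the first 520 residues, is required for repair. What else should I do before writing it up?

The decisive construct is still missing, because you haven't tested residues 521 to 1,240 on their own. Even your longest deletion retains about 90 residues of the region. If those belong to a fold, the severed piece could misfold, mislocalize the protein or inhibit it. The same fault could explain all four failures, and a blot wouldn't reveal it. A still shorter protein may therefore work. This does happen, though its frequency is unknown.

First, use predicted structure and ortholog alignments to refine the boundary and see which cuts interrupt folded segments.

Second, and most importantly, remove the region completely. Allow for boundary error by deleting through residues 515, 530 and 545, for instance.

Third, shorten the protein from the C terminus, including a construct that contains only the N-terminal region.

Fourth, run the old and new variants together. From the GFP-positive fractions, calculate 100 × (variant − vector) / (wild type − vector), and plot that against the last residue deleted. Collect enough cells to resolve a few percent of wild-type repair. Check localization, but assay everything, since a largely misplaced protein can retain activity.

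Fifth, confirm any upturn with independent isolates. Also cotransfect the dead variants with wild type. Reduced repair suggests dominant-negative behavior, whereas unchanged repair still allows that each remnant inactivates only the molecule carrying it.

If a complete deletion supports repair, write that the region is dispensable in this cell assay and state the remaining activity. That would not establish why the shorter deletions failed, or what the region does in an organism. If all the complete deletions are abundant but inactive, you have a better case for a requirement, particularly if they still bind a known partner. Pursue it with short alanine replacements at conserved sites in the full-length protein.

With today's data, you can say that four truncations abolish repair and that the need for the region is undetermined.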